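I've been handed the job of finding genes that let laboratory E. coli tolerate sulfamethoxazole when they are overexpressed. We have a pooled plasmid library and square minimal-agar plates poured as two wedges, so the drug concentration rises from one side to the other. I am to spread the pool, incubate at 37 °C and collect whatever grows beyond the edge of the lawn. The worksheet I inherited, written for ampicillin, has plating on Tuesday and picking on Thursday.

The first thing I need to change is Thursday. A wedge plate poses the same problem as a central drug spot: the lawn forms where drug is scarce, and the clones I want sit where they may be only partly protected. With sulfonamides, such cells can need about a week to become visible. A bare region at two days would tell me almost nothing, however tidy the boundary looked.

I'll book at least seven days in a humidified incubator and treat Thursday's photograph as provisional. The gradient will flatten over time, so I need empty-vector plates of identical age to show growth that owes nothing to an insert.

I have no time course for this format. I'll count colonies beyond the lawn daily on both sets and choose the endpoint where the library's excess stops rising, going past a week if necessary.

Then I'll sequence inserts, keep genes found in at least two colonies, and retest each clone at 1:500 among empty-vector cells for the same duration. If nothing emerges, I can claim only that these conditions detected no resistance.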